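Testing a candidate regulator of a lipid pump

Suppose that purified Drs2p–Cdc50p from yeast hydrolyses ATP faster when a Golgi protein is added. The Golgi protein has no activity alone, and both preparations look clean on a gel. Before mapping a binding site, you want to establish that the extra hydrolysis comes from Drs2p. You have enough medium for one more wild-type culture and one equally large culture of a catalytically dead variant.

The customary variant, D560N, removes the phosphorylated aspartate, but it also sharply lowers expression and recovery of both subunits. Any contaminating ATPase that accompanies the complex becomes scarce too, so a lost response cannot identify the regulator's target. Use the dephosphorylation mutant E342Q, which is inactive yet purifies with Cdc50p in normal amounts. Assay it beside wild type, with and without the regulator. Stimulation confined to wild type implicates Drs2p. The evidence on yield is qualitative and concerns this complex in yeast, so first blot pilot eluates from equal culture volumes for both subunits.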